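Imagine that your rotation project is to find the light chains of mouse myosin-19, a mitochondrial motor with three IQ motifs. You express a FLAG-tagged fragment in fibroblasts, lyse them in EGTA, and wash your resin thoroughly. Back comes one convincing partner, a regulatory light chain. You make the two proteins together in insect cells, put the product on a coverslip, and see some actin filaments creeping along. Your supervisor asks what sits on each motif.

Before you answer, think about what those washes did. They selected the chain that holds on longest. Neighboring motifs can have different partners, and calmodulin can vanish from an EGTA pulldown even though the motor needs it on most sites to run properly in EGTA.

So split your lysate. Use 1 mM EGTA for one half and 1 mM calcium for the other, each with a control lacking the motifs. Calcium can bring calmodulin into view, but test it even if it stays hidden. Coexpress it with the regulatory chain, and keep it present during purification.

Now comes the experiment that matters most. In EGTA, measure gliding across 0–10 µM calmodulin, then with added regulatory chain, then with both. Expect calmodulin to raise speed severalfold, and excess regulatory chain to take back some of that gain, probably through competition. In that case, calmodulin is the only chain you add to the buffer. Leave calcium out, since it slows this motor.

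The working picture is one central regulatory chain between two calmodulins. Those outer positions are inferred, and tissues may differ, so check your own complex's chain ratio and mass.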